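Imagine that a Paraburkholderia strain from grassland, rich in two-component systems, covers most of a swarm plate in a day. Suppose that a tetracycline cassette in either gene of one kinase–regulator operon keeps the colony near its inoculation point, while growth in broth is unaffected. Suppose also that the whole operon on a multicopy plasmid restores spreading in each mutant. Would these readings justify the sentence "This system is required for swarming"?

They would not, as you can see by working out what two rival explanations predict.

If swarming needs the system, breaking either gene impairs it, and supplying the operon repairs it. If swarming is instead disturbed by having only half the system, breaking either gene again impairs it, and supplying the operon again repairs it. All the supposed readings fit both explanations.

The predictions separate when both genes are broken. The first explanation demands a defect, whereas the second allows normal swarming. The double mutant is therefore the informative strain.

For BprRS of Burkholderia pseudomallei, single cassette mutants are impaired and the double swarms vigorously. Cross-talk by the remaining protein is one possible cause, and overexpression of neighbouring genes is another. Whether the grassland strain shows the pattern has to be tested.

1. Build two independent isolates of the double, and decide beforehand what loss matters, for example 25% of the diameter.
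2. Assay them with the parent and both singles, reading while the parent still has room to spread.
3. Calculate R = mean double diameter / mean parent diameter. With that margin, call the double normal only if the confidence interval for R lies wholly above 0.75.
4. For intermediate results or discordant isolates, replicate further and check for secondary mutations. Try unmarked in-frame deletions first if the cassette is suspect.
5. Complement each defective strain beside an empty-vector control, keeping selection on because the plasmid can disappear quickly.
6. If the double is normal, return each gene alone, at single copy or inducibly if necessary, before attributing the defect to a leftover protein. If the defect returns, phosphorylation-site variants are a first probe of why.

Keep the proposed sentence if the double is defective and the operon rescues it. If the double matches the parent, write that the system is dispensable for swarming under the conditions tested.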